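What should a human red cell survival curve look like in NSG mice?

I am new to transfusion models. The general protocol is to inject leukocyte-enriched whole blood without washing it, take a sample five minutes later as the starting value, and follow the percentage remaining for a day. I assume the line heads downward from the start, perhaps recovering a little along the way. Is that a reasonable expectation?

Expect it to go up first. Human cells begin disappearing from the bloodstream within minutes, so your starting sample catches them near a temporary minimum. As some apparently return, the red cell percentage tends to pass 100% over two to four hours. Few remain after a day. The drop you imagine does occur, but it happens before your graph begins.

Platelets follow a similar course, and leukocytes can rebound sooner and more sharply. Washing weakens the effect, while leukoreduced packed red cells simply decline.

To learn how much of the dose is really circulating, do the following.

1. Spike each dose with roughly 20 µl of washed, fluorescent mouse red cells.
2. Measure human cells per fluorescent cell before injection.
3. Measure that quantity at every bleed, and divide it by the preinjection value.

This gives recovery without any guess at blood volume. The pattern has been described only in small groups of animals, so trust its direction more than its size, and check the timing by sampling frequently from the first minute.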